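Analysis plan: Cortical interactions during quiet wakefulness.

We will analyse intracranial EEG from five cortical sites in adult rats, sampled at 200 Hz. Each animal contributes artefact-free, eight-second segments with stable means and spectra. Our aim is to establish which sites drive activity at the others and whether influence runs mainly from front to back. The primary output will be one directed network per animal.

Two estimators will be compared, because a few nonlinear couplings can corrupt an entire linear network with false edges that surrogate testing does not remove.

Partial directed coherence (PDC) will use an autoregressive order chosen by the Bayesian information criterion and 200 phase-randomised surrogates.

Partial mutual information on mixed embedding (PMIME) will search all physiologically plausible lags, adding terms by nearest-neighbour conditional mutual information until gains become insignificant. Each driver will score I(future; its selected lags | other selected lags)/I(future; all selected lags), where I is mutual information. Nonzero scores will define edges.

A markedly denser, conflicting PDC network will be treated as suspect throughout, including its apparently linear parts. We will then prefer PMIME unless coupling appears band-specific, where it performs poorly. Linear band-specific coupling will be assessed by PDC, and nonlinear band-specific coupling will be reported as unresolved.

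Supporting evidence is limited and inconsistent between groups. We will therefore simulate 100 realisations each of linear, quadratic and band-limited networks matching our segment length and spectra, checking that absent edges appear at about the significance level or less.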